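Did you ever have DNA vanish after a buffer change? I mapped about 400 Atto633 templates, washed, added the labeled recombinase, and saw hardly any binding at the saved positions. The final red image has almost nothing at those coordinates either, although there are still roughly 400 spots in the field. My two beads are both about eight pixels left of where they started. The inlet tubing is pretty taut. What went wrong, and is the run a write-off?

Your DNA is almost certainly still there, and the run is probably recoverable. Both beads moved together and the spot count held, so the sample shifted, most likely when the taut tubing tugged the chamber during the wash. Eight pixels is enough to leave your saved positions measuring background.

To rescue the data:

- Measure the average bead displacement in x and y and add it to your template coordinates. Overlay these on the final red image, where most should land on spots again.
- Track the beads through the movie. A single jump needs one offset, whereas gradual creep needs correction frame by frame. Discard frames blurred by the movement.
- Apply your usual channel mapping and re-extract the recombinase traces, with DNA-free positions as a control.

If the overlay is poor, register the first and last red images using the DNA pattern itself, allowing for rotation. If the beads only appear in those two images, try the final offset on the whole binding movie and check that early and late events both line up. Only suspect the protein or its nucleotide cofactor if binding is still absent after alignment.

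Before the next run, leave a slack loop in the inlet tubing, tape it to the stage, and check the chamber clamps. Flow gently and take a fresh red image after each wash.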